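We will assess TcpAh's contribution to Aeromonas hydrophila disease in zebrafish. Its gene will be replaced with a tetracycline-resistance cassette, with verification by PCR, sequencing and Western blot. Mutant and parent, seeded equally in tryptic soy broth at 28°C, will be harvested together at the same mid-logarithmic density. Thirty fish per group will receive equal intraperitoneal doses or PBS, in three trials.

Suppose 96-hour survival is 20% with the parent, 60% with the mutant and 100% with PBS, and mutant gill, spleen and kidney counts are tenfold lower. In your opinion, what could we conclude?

Deaths and tissue counts both reflect how well the bacteria multiply and withstand the host, so I ask what could lower them if TcpAh did nothing during infection. The obvious candidate is a general growth cost from the resistance cassette. A tenfold deficit is a little over three doublings, which would need roughly a 15 to 30% slower growth rate over ten to twenty generations. But the strains are seeded equally and reach the same mid-logarithmic density at the same time, at a temperature appropriate for zebrafish. A handicap that large would already show as a clearly thinner mutant culture. Broth cannot reproduce every stress in a fish, but general sluggishness is an unlikely explanation.

Next I consider whether the replacement changed something else. PCR, sequencing and the blot establish the intended edit and loss of the protein, although they don't exclude an effect on a downstream gene or a mutation elsewhere. Either would have to impair infection substantially while sparing growth in broth. That is possible, especially if the gene lies within an operon, but nothing here points to it. Restoring the gene would be the usual confirmation.

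If TcpAh were dispensable, I would expect similar survival and burdens after equal doses. Instead, mortality falls from 80% to 40%, three organs carry fewer bacteria, and the PBS group shows that injection alone is not lethal.

I would conclude that TcpAh contributes to virulence and to bacterial burden in this intraperitoneal zebrafish model, assuming the counts come from live fish sampled at matched times. It is not essential for disease, since the mutant still kills 40%. The results do not tell me whether it acts through immune evasion or another advantage within the host, and injection leaves its role in natural entry untested.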